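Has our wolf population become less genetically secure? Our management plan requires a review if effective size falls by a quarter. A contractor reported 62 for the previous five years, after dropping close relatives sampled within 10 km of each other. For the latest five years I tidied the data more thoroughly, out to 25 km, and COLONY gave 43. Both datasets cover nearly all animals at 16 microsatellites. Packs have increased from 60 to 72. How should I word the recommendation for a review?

**Best answer:** Hold the recommendation, because estimates made with different cutoffs cannot show a trend.

You would expect removing more relatives to raise a sibship estimate. With nearly complete sampling, however, stretching the distance from territory scale to 25 km can lower it by a third or more, enough to account for your whole decline. Ne in European wolves is also roughly the number of packs, so 43 looks low beside 72. The evidence for this effect is limited and its cause is unconfirmed, so reanalyse both datasets.

1. Keep the five-year periods, each about one generation.
2. Use your allele frequencies to simulate known relationships and pick a first-degree threshold, for example 0.45.
3. Drop one member of those pairs only within about one home range, using the same rule in both periods. In Central Europe, start at 10-15 km.
4. Run COLONY with full likelihood and the appropriate mating system. The retained sample should be of the same order as Ne.
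5. Rerun both periods at smaller and larger distances, tabulating estimates, intervals and sample sizes. Random subsets of matching size will help show whether having fewer animals explains the drop.
6. Compute Ne = (kN − 1)/(k − 1 + V/k). N is the count of territorial adults, and k and V are the mean and variance of lifetime offspring that became territory holders, counting only completed lives. Use pack counts if you lack pedigrees.
7. Choose the distance that follows this benchmark in both periods. As your population is growing, compare against each period's final years.

If you add linkage disequilibrium estimates, calculate them within local genetic groups no wider in radius than twice the mean dispersal distance. Sum them if FST is under about 0.2 and compare with COLONY. Pooling structured groups can give a far lower figure.

Recommend the review only if the consistent comparison still supports a fall of a quarter.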